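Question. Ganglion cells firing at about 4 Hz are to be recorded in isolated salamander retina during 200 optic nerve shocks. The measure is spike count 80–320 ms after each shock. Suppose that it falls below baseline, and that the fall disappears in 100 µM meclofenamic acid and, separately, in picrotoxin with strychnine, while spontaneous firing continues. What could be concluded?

Model answer. A circuit is being inferred from the aftermath of massed stimulation, which may also change the excitability of the recorded cells. That alternative matters when a response is assigned to connections without being shown to depend on them. The brief excitation after a nerve shock is such a case: it survives gap-junction blockade and may be partly intrinsic, whatever bath controls or absent antidromic spikes suggest.

This measure, however, is the later suppression, and it has been tested in its own right. It requires both gap junctions and inhibitory transmission, and continued spontaneous firing means that a dip could still have been seen. The ordinary reading holds. The result supports feedback from ganglion cells through electrically coupled inhibitory amacrine cells, and can be reported that way.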